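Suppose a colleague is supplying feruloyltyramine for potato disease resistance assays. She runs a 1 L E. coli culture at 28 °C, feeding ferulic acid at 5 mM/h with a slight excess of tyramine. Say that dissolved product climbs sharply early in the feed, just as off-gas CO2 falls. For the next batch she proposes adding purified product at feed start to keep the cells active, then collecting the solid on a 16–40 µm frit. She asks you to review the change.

Most people would try seeds first too, since the timing makes the dissolved product look responsible for the fall in respiration. Seeds at about 5% of the final product do remove the spike, but respiration drops anyway. The drop therefore does not need the spike, and its cause is unknown. She should expect no extra titer and a broth that clogs the frit more readily.

I would advise her to keep feeding at 5 mM/h without seeds and to expect respiration to recover within about five hours. She should harvest when total product levels off as respiration fades late in the run, and filter straight away, as more than a couple of days at 4 °C can impair filtration.

Experience with seeding this culture is scant, and she can test it by harvesting seeded and unseeded cultures together and immediately timing equal volumes through identical frits. Seeds earn a place only if that broth filters well and has a higher titer. Until then, she should save her purified material for the potato assays.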